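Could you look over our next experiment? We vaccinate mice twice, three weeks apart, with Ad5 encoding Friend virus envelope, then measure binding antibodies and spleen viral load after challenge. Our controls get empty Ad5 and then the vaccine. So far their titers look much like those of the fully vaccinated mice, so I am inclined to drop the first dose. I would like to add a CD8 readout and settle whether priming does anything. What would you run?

Keep the dose until you have compared it with buffer. Empty Ad5 usually blunts later antibody and CD8 responses, which flatters a prime. With Friend virus antigens, however, it can inexplicably raise antibodies, as it can for fiber-displayed epitopes. Your control could be hiding a real benefit. That exception rests on thin evidence from one mouse strain, and labs differ, so test it yourself.

1. Run vaccine/vaccine (A), buffer/vaccine (B), empty/vaccine (C) and buffer/buffer (D), keeping dose, route and timing alike.
2. Make A − B in mean log titers your main result. A − C captures only the antigen's share.
3. Estimate C − B for antibodies, T cells and spleen load individually, using confidence intervals and two-sided tests. If A and C both beat B similarly, the vector may be doing much of the work. Higher titers need not mean better protection.
4. Verify anti-Ad5 antibodies, and do not call groups equivalent because both have undetectable virus.

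Envelope has no known CD8 epitope. If you add a CD8 immunogen, give it three weeks before envelope, which can otherwise suppress its response, and include a group receiving that immunogen alone.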